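Until enough time has passed, a slow response and no response give the same reading.

Take α-synuclein, a protein whose clumping on tiny lipid membrane sacs called vesicles can be followed with a fluorescent dye. Without shaking, the normal protein levels off within a day. Some variants sit flat for a week and then, for unknown reasons, become far brighter. Stop early and you rank them backwards.

Or take the bacterium Bacillus subtilis. One energy-draining compound, CCCP, switches on its stress response within tens of minutes. Another, mycophenolic acid, needs hours, probably because it acts indirectly. In both examples, letting the quick case set the clock makes you underrate the other.

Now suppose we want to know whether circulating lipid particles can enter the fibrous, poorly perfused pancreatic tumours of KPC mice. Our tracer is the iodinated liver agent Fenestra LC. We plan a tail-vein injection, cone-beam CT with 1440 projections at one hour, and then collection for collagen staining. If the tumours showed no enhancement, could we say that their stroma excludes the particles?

Notice that we would be turning one moment into a claim about what can ever happen, although a trickle needs time to add up. The blood vessels are our normal protein, or our CCCP: they report promptly. The tumour is the potential straggler. We would underestimate its uptake, blame the collagen, and have removed the tissue before it could contradict us.

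These examples share no known mechanism, so they cannot tell you how long to wait. That you have to be told. Fenestra LC does accumulate in spontaneous KPC tumours. At 24 hours they are patchily bright, in places as bright as liver, and contrast is still detectable at six days. The evidence is qualitative, and nobody knows why it stays.

So keep the mice and scan again at 24 hours. Then scan each excised tumour beside liver, spleen and kidney to confirm that the contrast lies within it, and only afterwards fix it for staining.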